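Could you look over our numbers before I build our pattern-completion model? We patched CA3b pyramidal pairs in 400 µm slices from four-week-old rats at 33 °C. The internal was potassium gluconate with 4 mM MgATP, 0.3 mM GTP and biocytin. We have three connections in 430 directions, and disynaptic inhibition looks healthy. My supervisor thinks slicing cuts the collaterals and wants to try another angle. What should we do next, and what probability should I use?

First, interleave your present internal with an ATP/GTP-free version, in separate slices. Nucleotides spilled as pipettes approach may suppress pyramidal-to-pyramidal transmission, making 4–5% connectivity look like 1% or less. Inhibition can stay healthy while this happens, and a new cutting angle would not address it.

Match age, temperature, subregion and spacing, and collect roughly 500 directions with each solution. Use gentle pressure and few approaches, and check for rundown in the nucleotide-free cells. Calculate connections per tested direction and the ratio between solutions, with intervals allowing for clustering by rat. The effect's size and mechanism are uncertain, so let this comparison decide.

Meanwhile, trace your biocytin fills. If axons often contact the dendrites of apparently unconnected partners, cutting is a poor explanation, though contacts do not prove synapses. Voltage imaging would give you a further check without pipettes.

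For the model, start at 0.05 per ordered pair, treat that as a probable underestimate, and test 0.01 to 0.15. Describe your current figure only as a detection rate with that internal.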